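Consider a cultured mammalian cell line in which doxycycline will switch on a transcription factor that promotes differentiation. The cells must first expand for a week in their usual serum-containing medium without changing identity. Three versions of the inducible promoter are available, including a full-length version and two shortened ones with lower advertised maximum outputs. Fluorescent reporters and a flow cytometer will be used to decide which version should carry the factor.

A promoter's maximum output does not establish how quiet it is when uninduced. In W303 budding yeast, the truncated GALL promoter is about 50-fold weaker than GAL1 when induced, yet leakier in raffinose, making single-copy GAL1 the better switch there. Both look tight in glucose. This reversal need not extend to mammalian promoters, but it is a reason to measure their off states directly.

Place each candidate at the same locus as a verified single copy, driving a fluorescent protein without a degron. Rapid reporter turnover can conceal leak. Measure steady-state fluorescence in the actual expansion medium, including the same serum, and subtract the signal of reporter-free cells grown in it. Divide each result by the background-corrected signal of the fully induced full-length promoter driving the same reporter.

Since differentiation may be irreversible, also count differentiated cells with the real construct, both after expansion and in an uninduced control at the endpoint. Low fluorescence cannot rule out rare events. Choose the promoter with the least leak among those that induce enough factor.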